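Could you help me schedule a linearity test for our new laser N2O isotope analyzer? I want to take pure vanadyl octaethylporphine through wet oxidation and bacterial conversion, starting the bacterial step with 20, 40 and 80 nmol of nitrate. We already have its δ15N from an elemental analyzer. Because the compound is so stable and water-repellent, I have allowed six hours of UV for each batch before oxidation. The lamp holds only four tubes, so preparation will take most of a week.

You can probably free up most of that week. Stable and hydrophobic as it is, this compound gives almost quantitative nitrate in sufficiently alkaline persulfate. Its reputation for needing UV seems to come from recipes containing too little hydroxide, and your choice of detector does not affect the digestion.

1. Mix 1.35 g of recrystallized potassium persulfate and 2.0 g of NaOH with water to 100 mL, giving 0.05 M and 0.5 M. The hydroxide is the figure to get right.

2. Dispense 5, 10 and 20 nmol of pigment, since each molecule supplies four nitrogens. Include blanks and spare vials for nitrate assays.

3. Evaporate to dryness in combusted vials, add 1 mL of reagent, seal, and autoclave at 120°C for 55 minutes.

4. Confirm that blank-corrected nitrate approaches four times the pigment loaded.

5. Use the lamp for one batch of splits, irradiated for six hours in dichloromethane, because the evidence for omitting it is narrow. If recovery and δ15N match the untreated splits, drop that step.

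6. Compare calibrated δ15N with your elemental analyzer value before interpreting any trend with size.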